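Sequencing RNA ends is meant to show where enzymes cut. One method captures only ends bearing a single phosphate. In Bacillus subtilis lacking RNase J1, cuts that leave a hydroxyl end go unseen until something trims off two nucleotides, so their position and chemistry are both misreported.

Typing Staphylococcus aureus CC398 with three DNA variants is meant to separate livestock strains from human ones. It recognises the livestock lineage prevalent in Europe and North America, but labels a Chinese animal lineage as human. Both methods work for one form and misrepresent another.

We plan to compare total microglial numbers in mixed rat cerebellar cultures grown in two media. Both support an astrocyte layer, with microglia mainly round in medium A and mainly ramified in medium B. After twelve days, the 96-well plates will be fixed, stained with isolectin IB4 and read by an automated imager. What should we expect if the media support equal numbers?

The groups differ in the form of the target, yet share one means of detection. Wherever recognition depends on form, the less recognisable group looks smaller.

| Case | Readily seen | At risk of being missed |
|---|---|---|
| RNA cuts | Phosphate ends | Hydroxyl ends |
| Bacteria | Classic livestock lineage | Chinese animal lineage |
| Microglia | Round cells | Ramified cells |

Medium B may therefore score lower and be wrongly rejected. Its missed cells would not turn up in another category, as the cuts and isolates do, so finding them takes a second stain.

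In mixed rat cortical cultures, IB4 can label round microglia brightly while ramified ones blend with the astrocyte background. For cerebellar cultures, treat this as a suspicion. Double-stain wells of each medium with anti-Iba1, starting at 1:800. Score IB4 alone, reveal Iba1, and calculate the detected fraction for each shape. Rest the totals on Iba1, and confine IB4 to round cells unless it finds both.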